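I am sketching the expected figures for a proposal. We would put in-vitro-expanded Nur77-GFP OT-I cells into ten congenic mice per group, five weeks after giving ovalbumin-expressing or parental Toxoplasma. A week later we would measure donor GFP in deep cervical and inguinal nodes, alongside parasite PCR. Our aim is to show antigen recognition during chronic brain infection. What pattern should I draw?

Your figure would equate the amount of a marker on the final day with the stimulation received since transfer. Those are different quantities, and wherever their agreement is untested, groups with different histories may finish with identical readings.

Here the marker is GFP, and you should be prepared for overlapping bars. That prediction comes from limited experience with this system, and the mechanism is unknown. A reviewer could easily take the overlap to mean that the donors never met antigen.

Build the figure around cell division instead. Apply CellTrace Violet to the expanded cells just before transfer, gate them by congenic marker at harvest, and plot the percentage that have fully diluted it. Draw the ovalbumin bars four to six times as high as the parental bars, at approaching half of recovered donors. Draw that gap for both node types. Inguinal nodes can respond equally despite very little parasite DNA outside the brain, perhaps because antigen persists or divided cells recirculate. Specify the excess over parental infection, within each node type, as the result that decides your aim.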